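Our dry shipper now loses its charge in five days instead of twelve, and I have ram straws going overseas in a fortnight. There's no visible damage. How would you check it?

I'd dry it out, recharge it fully and measure its nitrogen loss by weight. The likeliest cause is a failing vacuum, which often leaves no visible damage, followed by incomplete charging or wet absorbent, then a worn neck plug. Reserve a replacement now, because testing will take much of your fortnight.

- Let it warm and dry with the plug out, following the manufacturer's instructions, which can take several days. Compare its empty weight with the specification or your records, since extra weight suggests retained water.
- Check that the plug is the correct one and intact, and replace it if it's cracked. It must vent, so never seal it.
- Fill with liquid nitrogen, topping up until the level stops falling, and soak for 24 hours. Persistent frost or sweating on the outer wall, or vigorous boiling that never settles, indicates vacuum failure, and you can stop there.
- Pour off the free liquid and weigh it. Subtract the empty weight to get the absorbed charge, allowing 0.81 kg per litre.
- Leave it upright and plugged in a ventilated room, and weigh it daily for three days. Divide the charge by the daily loss to estimate the hold time.

A normal charge disappearing at over twice the specified rate, with a sound plug, means the vacuum has deteriorated. That usually means replacement, so check the warranty. A small charge with normal daily loss points to the absorbent, and if drying and a full soak don't restore capacity, retire it. If both figures are normal, it was probably damp, undercharged or left on its side, which cuts hold time sharply.

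I'd only send the straws in it if it's back near twelve days and a logger confirms that it stays below minus 150°C during the test. You need the journey time plus several days for customs. Otherwise, hire a tested shipper, checking first whether the importing country requires a new or disinfected container and an official seal.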